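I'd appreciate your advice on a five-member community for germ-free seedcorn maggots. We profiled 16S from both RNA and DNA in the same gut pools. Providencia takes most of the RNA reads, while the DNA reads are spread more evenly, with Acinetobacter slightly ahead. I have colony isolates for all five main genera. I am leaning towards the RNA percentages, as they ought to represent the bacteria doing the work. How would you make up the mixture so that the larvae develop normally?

I would use your DNA percentages. Providencia may lead the RNA table because each of its cells holds more ribosomes, and converting that signal into cell numbers could give it far too large a share. Having the other four present is no guarantee of rescue. Identical strains can sustain larvae at one ratio and push survival below germ-free levels at another.

Average each genus across the DNA pools, then divide by the sum of the five averages. Should Acinetobacter end up well above anything you surveyed, bring in additional members. Culture the isolates individually, resuspend them at matching viable counts in nutrient-free buffer, and use your fractions as volumes. Let plate counts from the larvae's usual food set the overall dose.

Not every lab sees the same pattern, and DNA has its own dead-cell and copy-number biases, so test the mixture. Record survival and weight in replicate dishes beside germ-free and natural-community groups, since good hatching can conceal harm. Plate survivors' guts too. If the larvae struggle, lower the dominant strain's share before looking for new isolates.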